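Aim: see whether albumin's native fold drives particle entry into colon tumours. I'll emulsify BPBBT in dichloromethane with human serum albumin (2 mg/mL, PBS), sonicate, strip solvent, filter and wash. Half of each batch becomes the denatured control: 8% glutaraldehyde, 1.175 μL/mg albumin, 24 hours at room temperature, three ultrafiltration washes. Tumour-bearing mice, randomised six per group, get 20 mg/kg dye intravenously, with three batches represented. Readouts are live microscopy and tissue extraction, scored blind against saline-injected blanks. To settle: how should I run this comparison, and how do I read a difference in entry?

The comparison requires two particles that differ mainly in albumin's fold. Glutaraldehyde, however, links lysines and tends to fix a protein in its existing conformation. The stated dose is roughly 0.94 μmol per mg, or about 60 molecules per albumin against 59 lysines. That is enough for extensive modification and particle hardening, but it does not reliably unfold the protein. Meanwhile, sonication at a dichloromethane interface can partly unfold albumin in both halves, so the intended contrast in fold may be small.

The other differences are likely to be substantial. Consuming lysine amines tends to make the surface more negative. A modest charge shift alone might matter little once plasma proteins adsorb, but the same chemistry can mask receptor-binding sites and make albumin a ligand for scavenger receptors. Faster liver clearance would then lower tumour delivery without any change in fold. Washing removes free glutaraldehyde but leaves these modifications.

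Cross-linking also prevents disassembly. Untreated particles may break up in blood and pass BPBBT to circulating albumin, while fixed particles stay intact. Because both readouts follow dye, they could be comparing carriers of roughly 7 nm with particles many times larger, which alone could change tumour entry considerably.

Lower entry with this control would therefore show an effect of glutaraldehyde treatment, and could not be attributed to loss of native fold. A better control uses albumin deliberately unfolded by heat or by reduction and alkylation, with fold checked in both finished particles by circular dichroism. Match size, zeta potential, dye loading, brightness and serum stability before dosing, and retain the glutaraldehyde group as a separate cross-linking control. Measure plasma exposure and liver uptake, and perfuse tumours before extraction. Native fold is supported if demonstrably folded particles show greater extravascular entry than matched unfolded ones after allowing for blood exposure.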